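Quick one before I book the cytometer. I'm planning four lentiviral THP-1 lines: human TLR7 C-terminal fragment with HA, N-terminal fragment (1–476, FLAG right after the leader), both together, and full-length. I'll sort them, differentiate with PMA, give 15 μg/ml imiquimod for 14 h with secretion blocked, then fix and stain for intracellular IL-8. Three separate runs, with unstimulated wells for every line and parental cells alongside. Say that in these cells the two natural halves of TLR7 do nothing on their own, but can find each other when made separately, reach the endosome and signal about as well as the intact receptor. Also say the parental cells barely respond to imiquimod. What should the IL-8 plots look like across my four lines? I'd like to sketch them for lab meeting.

The comparison that matters is co-expressed halves against full-length, and these differ in more than the split. FLAG on the N-terminal fragment could disturb folding or pairing, and parental cells wouldn't reveal that. However, it would have to largely disable the fragment to change your sketch. A short tag after the leader, away from the ligand pockets and the cleavage junction, is unlikely to do so, and you're assuming the halves pair and signal well. Unequal expression in the doubly transduced line is more likely to shift the response modestly, provided you sort for both constructs.

The other question is whether background cancels. PMA induces IL-8 itself, and 14 hours of secretion block lets it accumulate, perhaps unequally between sorted lines. That would hide the response only if unstimulated cells were already near maximum, which is unlikely after a normal PMA-free rest. Each line's unstimulated wells will show this directly, so set your gates on those.

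I'd sketch four histograms of log IL-8 fluorescence, each overlaying unstimulated and imiquimod-treated cells. For the N-terminal fragment alone and the C-terminal fragment alone, draw nearly superimposed curves, like parental cells. For full-length, draw a clear rightward shift or a distinct IL-8-high population, with some nonresponders remaining. For both fragments together, draw about the same response as full-length. As a bar chart of the increase in IL-8-positive cells, that gives two bars near zero and two similarly tall ones, with the absolute percentages left open.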